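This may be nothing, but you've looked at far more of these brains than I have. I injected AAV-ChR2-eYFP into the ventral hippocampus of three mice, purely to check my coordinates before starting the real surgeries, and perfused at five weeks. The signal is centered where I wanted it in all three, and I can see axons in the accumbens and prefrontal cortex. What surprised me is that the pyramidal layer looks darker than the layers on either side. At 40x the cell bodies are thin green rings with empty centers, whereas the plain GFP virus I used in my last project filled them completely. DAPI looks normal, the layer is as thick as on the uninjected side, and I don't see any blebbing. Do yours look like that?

That is just how healthy ChR2-eYFP expression should look. ChR2 is a membrane protein, and the eYFP is fused to it, so the fluorescence outlines each cell body and leaves the center dark. Plain GFP is soluble and spreads through the cytoplasm and nucleus, which is why your previous virus filled the cells.

The dark pyramidal layer has the same explanation. It is packed with cell bodies, whose volume is mostly unlabeled nucleus and cytoplasm, while stratum oriens and stratum radiatum on either side are dense with dendrites and axons and contain far more labeled membrane. Normal DAPI, preserved layer thickness and no blebbing give you no reason to suspect toxicity, and the accumbens and prefrontal axons show that the protein is reaching the expected targets.

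With all three injections on target, I'd start the real surgeries with the same coordinates, volume, titer and, if possible, virus lot. Five weeks is evidently enough to label the projections in your hands, although six to eight is also common for terminal stimulation.

Save these images and their acquisition settings as your reference for later histology, and if you plan to stimulate terminals, use the sections to position your fiber tips a few hundred microns above the densest axons. Should you ever need to count expressing cells, use thin confocal sections with DAPI or NeuN, since the rings are hard to assign to individual cells against such bright surroundings.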